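How much of a result is settled by what we throw away? Consider a survey of worms in red deer. At skinning, one species' nodules follow the hide, while another's mostly remain over the back muscles. Examine only hides, and the second species seems rare or absent.

Or consider Bacillus strains growing on seedling roots. Rinsing strips off the bulky films made by clumping strains, so counts from washed roots can rank an excellent colonizer too low. Each time, unequal losses during handling pass for a biological difference. That brings me to your plan.

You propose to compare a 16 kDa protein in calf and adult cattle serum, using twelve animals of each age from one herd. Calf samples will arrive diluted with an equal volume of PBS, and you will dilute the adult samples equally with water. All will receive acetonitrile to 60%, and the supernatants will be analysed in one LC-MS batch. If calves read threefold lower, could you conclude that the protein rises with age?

Your groups enter a separation under different conditions, and when recovery depends on those conditions, equal starting amounts give unequal readings. The pellet is your carcass or rinse water, and the calves may be your underrated strain. You could report an age effect made entirely in the tube.

The deer and roots only tell us where to look. The direction comes from an unexplained observation about serum: with water, 60% acetonitrile precipitates abundant proteins and leaves small ones dissolved, whereas with PBS the small ones fall out at lower percentages. I suspect, but don't know, that your bovine protein does so too.

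Please request undiluted calf serum, and give every 50 µL sample 50 µL of pure water and 150 µL of acetonitrile. Don't try rescuing the PBS samples at 50%, which leaves more albumin. Then spike intact protein into a pool from each age, before and after precipitation, and confirm that recoveries match before attributing any difference to age.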